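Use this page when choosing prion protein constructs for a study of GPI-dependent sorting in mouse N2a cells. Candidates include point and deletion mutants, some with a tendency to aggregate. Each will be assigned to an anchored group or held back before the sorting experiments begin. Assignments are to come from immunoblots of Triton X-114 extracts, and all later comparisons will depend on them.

Do not exclude a candidate for appearing in both phases. Certain aggregation-prone prion mutants do this in N2a cells although they are anchored, and excluding them would bias the panel. Test such candidates further.

1. Unfold the protein to bring it into detergent. Give 120 µL of 2% Triton X-114 lysate 45 minutes at room temperature with 120 µL of 6 M guanidine hydrochloride.
2. Dilute with 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 buffer. The remaining guanidine is about 0.5 M, and the sample is not yet digestible.
3. Partition at 37°C and keep only the detergent. This removes most guanidine and allows digestion.
4. Add 550 µL of 0.1% buffer and chill until clear. Compare 8 U phosphatidylinositol-specific phospholipase C (PIPLC) with no enzyme for 2.5 hours at room temperature, since hydrophobicity alone cannot identify an anchor.
5. Repartition and blot, verifying cleavage with an endogenous anchored protein.

Admit constructs showing PIPLC-dependent detergent loss to the anchored group, and hold the others as undetermined.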